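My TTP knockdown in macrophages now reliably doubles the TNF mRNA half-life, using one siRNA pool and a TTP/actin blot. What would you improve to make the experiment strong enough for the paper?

The biggest gap is specificity, because one pool can't exclude off-target effects. Show that two individual siRNAs each deplete TTP and stabilise TNF against a nontargeting control. Better still, rescue with siRNA-resistant TTP near endogenous levels, alongside an RNA-binding zinc finger mutant. If rescue is impractical, knockout macrophages provide independent support.

Keep the interval between stimulation and chase fixed, since LPS induces TTP and changes its activity. Blot at that time, quantifying the whole phosphorylated smear against total protein.

Collect at least three independent experiments or donors, sampling at about 0, 15, 30, 60 and 90 minutes. Fit each separately and report the half-life ratio with its confidence interval. Include a short-lived RNA that TTP doesn't target to show selectivity, and save prechase supernatants for a TNF ELISA.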